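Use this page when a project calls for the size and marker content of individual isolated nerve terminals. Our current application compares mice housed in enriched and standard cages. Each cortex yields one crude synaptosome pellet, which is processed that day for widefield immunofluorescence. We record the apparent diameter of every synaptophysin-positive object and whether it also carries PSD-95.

1. Have polylysine coverslips ready. Waiting and repeated pelleting both promote aggregation before any fixative is added.
2. Take up the pellet in ice-cold PBS and pass it once through a 27-gauge needle to disperse it. Exclude amine buffers, which use up the crosslinker.
3. Dissolve EGS, ethylene glycol bis(succinimidyl succinate), freshly at 45.6 mg/mL in dry DMSO. Dilute 1:40 into the sample, giving 2.5 mM, and wait 10 minutes. **Do not substitute formaldehyde.** It sticks suspended terminals together, inflating diameters and pairing, and chilling, shortening or quenching the treatment does not prevent this.
4. Stop the reaction permanently with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
5. Rest the suspension on the coverslips for an hour. The positive coating holds the negative particles, making centrifugation unnecessary.
6. Rinse twice, permeabilize for 10 minutes in 0.05% Triton X-100 to admit antibodies, block and stain.
7. Compare brightfield sizes with equally loaded unfixed material, since the evidence favoring EGS is qualitative.
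8. Stain a spare coverslip for VGLUT1 and VGAT. They seldom share a terminal, so overlap flags aggregates that step 7 misses.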